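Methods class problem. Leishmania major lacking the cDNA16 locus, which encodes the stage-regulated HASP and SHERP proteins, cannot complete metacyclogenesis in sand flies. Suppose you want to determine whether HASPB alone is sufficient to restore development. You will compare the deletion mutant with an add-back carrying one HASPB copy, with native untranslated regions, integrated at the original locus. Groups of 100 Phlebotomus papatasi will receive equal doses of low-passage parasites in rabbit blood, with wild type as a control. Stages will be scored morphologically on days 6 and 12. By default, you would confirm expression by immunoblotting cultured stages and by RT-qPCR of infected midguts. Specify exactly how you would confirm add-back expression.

The expression check matters most if the add-back fails to rescue. I could call HASPB insufficient only if the protein was present, at roughly normal levels, in parasites inside the fly.

Native untranslated regions and integration at the original locus make that more likely, but do not guarantee it. Leishmania regulates expression largely through RNA processing, stability and translation, and a lone copy in a rebuilt locus has lost its usual neighbors. An immunoblot shows that the construct works in culture, where the differentiation signals differ from those in a midgut. Midgut RT-qPCR samples the right environment but measures only RNA. Both could pass while the parasites in the fly make little HASPB, leaving me with a false negative. I therefore need to detect the protein there.

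A midgut immunoblot would confound expression with parasite load and stage composition, so I would use immunofluorescence. On days 6 and 12, I would take part of the material from about ten infected guts per line already being dissected, fix and permeabilize it, and stain with anti-HASPB and DAPI. Wild type provides the positive control and the deletion mutant defines background. Using identical exposures, I would score about 50 parasites per gut blind for stage and intensity, treating each fly as a replicate.

Because HASPB rises late in development, an arrested line could stain weakly simply because it lacks metacyclics. I would therefore compare matched stages, particularly the most advanced forms shared with wild type. If those are also negative in wild type, the staining cannot validate the construct.

I would keep the culture immunoblot as the initial screen and make stage-matched midgut immunofluorescence the deciding confirmation. Failed rescue with near-wild-type protein would support insufficiency. Without that signal, the risk of an add-back that is silent in the vector is too great to draw that conclusion.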